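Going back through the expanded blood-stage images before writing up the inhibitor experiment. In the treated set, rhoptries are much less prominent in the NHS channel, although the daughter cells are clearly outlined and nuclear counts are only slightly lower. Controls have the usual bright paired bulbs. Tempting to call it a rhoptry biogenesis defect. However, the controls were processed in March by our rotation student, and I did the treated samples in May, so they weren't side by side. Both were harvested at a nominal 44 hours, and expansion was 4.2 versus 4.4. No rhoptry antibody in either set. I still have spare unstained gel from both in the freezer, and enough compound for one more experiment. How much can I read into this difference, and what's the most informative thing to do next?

Treat it as a lead for now, because treatment is completely confounded with operator and date. First check what each of you diluted the NHS ester in, then thaw both spare gels and stain them side by side, which costs no compound. The difference between 4.2 and 4.4 dilutes signal by only about 13%, too little to explain a striking loss.

My first suspect is BSA in the May dye solution, perhaps from adding the ester with the secondaries. In blood stages, DyLight 488 NHS ester in plain PBS highlights dense structures such as rhoptries, whereas in 3% BSA it outlines membranes, which would fit your clear daughters and faint bulbs. Earlier BSA blocking alone does not do this, and other dyes may behave differently. Other batch differences in staining, imaging or sample preparation are also possible. Next is developmental delay, since nominal 44-hour cultures can differ by hours and your nuclear counts are slightly lower. However, rhoptry bulbs are normally obvious by the time daughters are clearly outlined, so a real defect remains plausible.

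Use one fresh NHS ester solution in plain PBS, a DNA stain and identical imaging settings. Stain an extra control piece with the ester in 3% BSA/PBS to see whether that alone reproduces the May appearance. Add a bulb antibody such as RAP1 and, if possible, a neck marker such as RON4. Code the files, compare schizonts matched for segmentation and nuclear count, and score rhoptries per daughter, bulb size and intensity relative to cytoplasm in perhaps 20 to 30 per group.

If the difference disappears across the board in plain PBS, it was staining or imaging. If it disappears only after stage matching, suspect delay. Normal antibody-labelled bulbs with weak NHS signal suggest altered contents or extraction, whereas missing, misshapen or dispersed labelling supports a biogenesis or trafficking defect. Restaining cannot undo differences in fixation or denaturation, so even a persistent result needs the repeat.

For that, split one tightly synchronised culture into vehicle and inhibitor, and process everything together. Harvest at 44 hours and again four to six hours later, holding both later samples with an egress blocker such as ML10 or E64 so that delayed parasites can catch up. Keep a little of each unblocked to count new rings, and bank spare gel. Abnormal rhoptries in fully segmented, treated schizonts would support your claim. Until then, I would write only that rhoptry NHS labelling appeared reduced in separately processed samples.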